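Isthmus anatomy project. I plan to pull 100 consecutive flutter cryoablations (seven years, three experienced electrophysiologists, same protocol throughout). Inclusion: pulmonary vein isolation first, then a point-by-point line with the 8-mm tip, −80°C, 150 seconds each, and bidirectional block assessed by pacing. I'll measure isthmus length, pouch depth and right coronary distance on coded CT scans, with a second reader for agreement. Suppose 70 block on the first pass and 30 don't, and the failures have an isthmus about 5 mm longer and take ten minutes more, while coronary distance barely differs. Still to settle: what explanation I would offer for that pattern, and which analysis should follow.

Let's imagine we blamed isthmus length and turned out to be wrong, despite excellent agreement between CT readers. What could we have missed? One candidate is practice over seven years. To create this pattern, though, the early cases would need both more failures and longer isthmuses. With consecutive patients, experienced operators and a fixed protocol, we have little reason to expect anatomy to drift with date. Learning might add scatter, but it is unlikely to manufacture a 5 mm difference, and plotting length and outcome against case order will check it.

Next, length might stand in for a deep pouch that spoils contact. That is plausible enough to examine, and we are already measuring it. It would refine the anatomical explanation without removing the predictive value of length.

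We could also overread the ten minutes. An extra 5 mm needs roughly one more application, or about three minutes with thawing. The rest is easily explained by finding the gap, refreezing and pacing again. So the extra time is largely a consequence of failure, and we shouldn't count it as independent evidence or adjust for it.

The explanation we would offer is the straightforward one: a longer isthmus needs more overlapping lesions, giving more chances for a conducting gap. Similar coronary distances give no support to arterial warming as a major cause, though they don't exclude it in the occasional patient. We would follow with logistic regression of first-pass failure on continuous length, reporting the odds ratio per 5 mm, with pouch depth and coronary distance as covariates. Thirty failures support about three predictors, so date and operator belong in separate sensitivity checks. We would then relate length to application count and time, and treat any ROC-derived cutoff as exploratory.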